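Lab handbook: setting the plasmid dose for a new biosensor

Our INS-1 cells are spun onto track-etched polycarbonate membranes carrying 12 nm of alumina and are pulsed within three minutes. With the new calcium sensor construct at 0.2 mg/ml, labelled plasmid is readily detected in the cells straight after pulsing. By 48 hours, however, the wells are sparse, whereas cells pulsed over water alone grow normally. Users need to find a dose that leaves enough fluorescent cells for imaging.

Use an ordinary dose titration. Surface choice causes trouble when freshly spun cells sit on bare, PVP-coated or fibronectin-coated polycarbonate, where weak early adhesion probably prevents sealing and little plasmid enters. These membranes already carry alumina, and uptake is good, so they need no change. The healthy water control points towards the plasmid as the cause of the losses.

1. Prepare plasmid in water at 0.2, 0.1, 0.05 and 0.025 mg/ml from one stock. A single stock keeps differences in purity out of the comparison.
2. Include untreated cells and cells pulsed without plasmid. These separate the effects of pulsing from those of the DNA.
3. Use one membrane batch with 200 nm nominal pores and about 0.6% porosity. Wider pores can kill more cells, and lower porosity reaches fewer.
4. Spin down about 2,700 cells/mm² at 200g for one minute. Keep the usual delay for every sample so that contact time is comparable.
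5. Place each membrane on its plasmid solution and apply two 40-second trains of 28 V, 200 µs pulses at 40 Hz, with electrodes 0.5 mm apart. Fixed pulses leave dose as the only variable.
6. Measure the label in an aliquot immediately. Randomly placed pores deliver unevenly, so lower doses may leave more cells untransfected.
7. Reseed a known number of cells, then measure sensor expression and absolute cell count at 48 hours. Viability staining alone overlooks cells that detached and were washed away.
8. Multiply the live cell count by the expressing fraction, and choose the dose that yields the most usable cells. A high percentage is of little value in an almost empty well.
9. Repeat on three separate days before adopting the dose. The link between plasmid load and cell loss is only correlational, so check that counts really recover as the dose falls.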